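An engineer making a sugar-bearing antibiotic in bacteria would assume that sugar is plentiful if no bare scaffold remains. Yet deleting host pathways that consume the sugar precursor can greatly raise production. Why scaffold fails to accumulate beforehand is unknown.

Likewise, excess random DNA can erase a selective protein's binding to a labelled DNA probe, possibly because numbers make up for weak affinity. In both cases, the intended recipient shares its supply with other takers.

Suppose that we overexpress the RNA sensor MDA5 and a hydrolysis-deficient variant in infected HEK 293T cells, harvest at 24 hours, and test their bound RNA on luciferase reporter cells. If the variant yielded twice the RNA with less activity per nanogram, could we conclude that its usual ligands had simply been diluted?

The shared supply is now MDA5, and host RNA is the other taker. A sensor unable to release it might lose viral ligands, which the dilution reading would conceal.

The corresponding RIG-I mutant recovers essentially non-stimulatory RNA, far below what dilution predicts, probably through such trapping. MDA5 needs its own test, and since host RNA cannot be deleted or omitted, use accounting:

1. Define background with an irrelevant-protein pulldown.
2. Transfect equal masses, starting near 250 ng per well of a 24-well plate.
3. Read relative activity from a wild-type dilution series.
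4. Multiply by the variant-to-wild-type ratio of RNA yield per recovered protein.
5. Accept dilution if the product is near one. If it is far smaller, report lost activity.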